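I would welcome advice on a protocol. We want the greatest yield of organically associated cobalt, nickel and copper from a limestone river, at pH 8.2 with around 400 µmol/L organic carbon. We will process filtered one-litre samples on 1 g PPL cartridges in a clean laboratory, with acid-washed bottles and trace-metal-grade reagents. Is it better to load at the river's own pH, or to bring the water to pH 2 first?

Most people would ask whether the acid will add metal, but your reagent grade should reduce that to a matter for routine blanks. The larger issue is that recovery depends on the target holding on while liquid flows past. Any such step discards the loosely held portion, however large it is. Microbiologists face this when rinsing seedling roots: thick films of clumping bacteria wash off, and strong colonisers give ordinary counts.

On PPL, the poorly held material is charged organic matter, which at pH 8.2 includes most of the ligands. Their metals follow them to waste. The apparently gentler option would therefore give you small yields and understate what the river's organic matter carries.

Acid protonates those ligands so that they stick, but it also releases some metal, and the balance has to be known for each kind of water. In fresh rivers, the roughly fourfold gain in retained carbon prevails. Expect about four times the cobalt and around twice the copper and nickel. The last two lose that benefit at salinities of about 17 and above.

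Choose pH 2, adding HCl after filtration and confirming the value by measurement. Condition with methanol followed by 0.01 M HCl, and load slowly. Rinse with two cartridge volumes of the dilute acid, dry under nitrogen, and elute with at least 5 mL of methanol. Since native complexes may have changed, describe the results as metal extractable by PPL at pH 2.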